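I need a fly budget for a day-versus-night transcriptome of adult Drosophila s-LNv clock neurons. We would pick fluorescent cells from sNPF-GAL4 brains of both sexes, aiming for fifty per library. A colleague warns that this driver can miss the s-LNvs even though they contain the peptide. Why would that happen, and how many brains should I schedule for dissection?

The cause is unknown. Expression might sit below detection, or it might switch on in only occasional cells. Either way, there is an sNPF-GAL4 line that rarely marks s-LNvs even with strong, antibody-boosted GFP, so assuming eight per brain could leave your libraries short or filled with other neurons.

Stain about five brains per sex, carrying your driver and 40xUAS-mCD8::GFP, for GFP and PDF. Count double-positive s-LNvs, then confirm with your picking reporter. Divide fifty by the cells per brain and add for handling losses. If the count approaches zero, validate a replacement driver before scheduling dissections.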